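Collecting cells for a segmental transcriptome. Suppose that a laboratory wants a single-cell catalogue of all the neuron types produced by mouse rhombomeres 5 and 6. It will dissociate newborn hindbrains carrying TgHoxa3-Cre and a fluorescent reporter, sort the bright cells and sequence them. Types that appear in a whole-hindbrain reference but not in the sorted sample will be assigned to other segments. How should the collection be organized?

The sort depends on TgHoxa3-Cre, which leaves part of r6 unrecombined at E11.5. It can miss whole neuron types, most likely those from caudal r6, and deeper sequencing cannot recover discarded cells. MafB-Cre covers all of r6. Cross each driver to your reporter and examine embryos during neuronal specification, staining Hoxb4 for the r6/r7 boundary. If MafB-Cre fills both segments, sort with it. If gaps remain, assign nothing elsewhere on absence alone. If it labels types that TgHoxa3-Cre misses, exclude r7 recombination and late Cre expression before annotating them as caudal r6.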